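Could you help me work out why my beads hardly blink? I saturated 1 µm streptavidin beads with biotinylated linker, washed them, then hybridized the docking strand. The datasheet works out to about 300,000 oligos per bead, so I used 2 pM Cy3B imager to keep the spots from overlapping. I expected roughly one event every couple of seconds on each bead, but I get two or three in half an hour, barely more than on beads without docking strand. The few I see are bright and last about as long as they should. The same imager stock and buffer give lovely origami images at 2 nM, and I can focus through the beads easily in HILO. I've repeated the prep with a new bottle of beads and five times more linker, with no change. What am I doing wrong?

Your beads are probably fine, but 2 pM is far too little imager. This preparation can leave only hundreds of accessible sites per bead, whatever the datasheet says. Crowding may be why, though that is uncertain.

Events per site are n = k_on × c × t. Assuming 10⁶ M⁻¹ s⁻¹, yours is 0.0036, so a few hundred sites would give about what you see.

Try 500 pM for 30 minutes (n = 0.9) with 100 ms frames, beside a noncomplementary control. Count events E over the whole bead using HILO and an astigmatic lens. Sites are roughly E/n, or better, invert a kinetic simulation. Check that halving the movie preserves the count.

1. If they stay near background, check the docking strand's complementarity and orientation, and that the linker or a hairpin doesn't cover the imager site. Aim for at least 20 base pairs, hybridize at 1 µM in 0.5 to 1 M NaCl for an hour at room temperature, and keep salt in every wash. Avoid heating, which can release biotin.
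2. If they glow, you were probably losing imager to surfaces at 2 pM. Dilute freshly in low-binding tubes with 0.05% Tween 20, block with BSA, flush several times and titrate.
3. If rehybridizing changes nothing, check linker loading with a fluorescent complement.

The simplest fallback is a directly biotinylated docking strand, starting near 1 nM imager. Add biotinylated filler oligo only if spots overlap.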